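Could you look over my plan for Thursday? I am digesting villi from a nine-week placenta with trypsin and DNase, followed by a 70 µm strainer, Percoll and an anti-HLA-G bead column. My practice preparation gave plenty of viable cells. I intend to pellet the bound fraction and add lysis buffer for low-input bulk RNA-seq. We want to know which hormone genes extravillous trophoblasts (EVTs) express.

The HLA-G-bound fraction of a villous digest contains pieces of syncytiotrophoblast as well as EVTs. These multinucleated fragments stain weakly for HLA-G and can survive both straining and Percoll. Each carries several cells' worth of hormone-rich RNA, which your plan would credit to EVTs.

Elute into about 1 mL of cold buffer and examine a Hoechst-stained drop under the microscope. EVTs are small and have one nucleus, whereas fragments measure roughly 25–80 µm and hold 5–15 nuclei in a shared cytoplasm. Spread the remaining suspension thinly in a dish and collect the small cells with a micropipette. Pick some fragments into another tube as a reference.

Inspect the collected cells again, spin at 300 × g for 5 minutes at 4°C, wash in cold PBS, spin again and lyse. Expect strong HLA-G and MMP2 expression, with CGB transcripts far below the reference.

The evidence on how much carries over is limited, and it probably depends on digestion, so look at every eluate.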